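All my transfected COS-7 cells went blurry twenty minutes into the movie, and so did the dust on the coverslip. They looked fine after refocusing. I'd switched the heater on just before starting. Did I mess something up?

Nothing serious went wrong. This is almost certainly thermal focus drift: the stage, dish and objective expanded as they warmed, moving the coverslip out of focus. The dust blurring too, and everything coming back when you refocused, tell you that the cells weren't the problem.

For the next movie:

- Switch the heater on at least an hour ahead, or two to three hours for a full enclosure, with the objective and dish holder in place.
- Use warm medium and let the mounted dish settle for 15 to 20 minutes before the final focus.
- With an oil objective, prewarm the oil and use an objective heater if there is no enclosure, because the lens draws heat from the dish.
- Turn on hardware focus lock if you have it. Otherwise, use software autofocus in transmitted light or take a small z-stack.

Before committing, run a ten-minute brightfield test on that dust. If it stays sharp, you're ready. If it still drifts after a full warm-up, check that the dish is firmly seated and that no air vent is blowing on the microscope.

The sharp frames are still usable for a qualitative look, but leave the warm-up period out of any rate measurements, since the cells were changing temperature too.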